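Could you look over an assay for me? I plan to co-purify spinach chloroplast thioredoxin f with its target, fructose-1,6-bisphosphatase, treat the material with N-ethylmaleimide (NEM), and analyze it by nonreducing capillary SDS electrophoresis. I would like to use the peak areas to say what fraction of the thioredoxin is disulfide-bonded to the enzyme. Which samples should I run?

Start with equal amounts run reduced, for the partner ratio, and NEM-treated without reduction, for linkage. If the linked peak accounts for the associated protein, keep your assay.

The reason to check comes from human Ero1 bound to protein disulfide isomerase (PDI). That 1:1 complex runs only about 15% linked after NEM, but about 90% linked when alanine replaces PDI's Cys400, a resolving cysteine that releases bonded partners. Thioredoxin also has a resolving cysteine, though your pair may behave differently.

If linkage falls well short, change that cysteine, the second in the active site, to alanine. Give mutant and wild type 20 mM NEM for 10 minutes at room temperature, denature them identically without reductant, and confirm that their linked peaks migrate alike. A large increase implicates the cysteine. It cannot tell you how much wild type was bonded, because the mutant may accumulate a normally brief intermediate. Co-purification does not prove a bond either.

If you find such a gap, give the wild-type peak fraction as a minimum, with the ratio and mutant value listed separately.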